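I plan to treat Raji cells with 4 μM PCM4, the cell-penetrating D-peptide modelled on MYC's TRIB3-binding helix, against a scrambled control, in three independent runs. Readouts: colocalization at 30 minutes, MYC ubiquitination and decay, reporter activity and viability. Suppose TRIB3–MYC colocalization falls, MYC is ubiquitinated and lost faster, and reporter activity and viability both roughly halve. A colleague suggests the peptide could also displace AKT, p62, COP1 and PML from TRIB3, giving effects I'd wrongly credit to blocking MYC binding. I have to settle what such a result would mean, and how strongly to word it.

I first need to ask what the scramble cancels. It matches composition, charge and protease resistance, but presumably doesn't bind TRIB3, so any other consequence of occupying TRIB3 would remain in the comparison. My colleague's suggestion therefore has to be judged on mechanism.

A short MYC-like helix should cover a limited surface, and sharing a partner doesn't mean sharing a site. COP1, for example, binds a separate motif in TRIB3's C-terminal tail. Freeing AKT should tend to inhibit GSK3, stabilise MYC and favour survival, the opposite of my result. Effects through p62 or PML are conceivable, but would need both an unshown displacement and a downstream effect large enough to explain the faster MYC loss. Direct competition predicts the whole pattern with fewer assumptions, so I regard those routes as unlikely main causes.

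Scrambling may also change helicity, and with it uptake or membrane damage. However, simple lysis would explain increased MYC ubiquitination poorly, and halving MYC activity is ample reason for a MYC-dependent Burkitt line to suffer. Colocalization is my softest measurement, because it doesn't resolve binding and MYC, with a half-life of roughly half an hour, may already be declining. I would check it against MYC intensity and express reporter activity per viable cell.

I would take the result as good support for the intended mechanism and write: "PCM4 reduced TRIB3–MYC colocalization, increased MYC ubiquitination and turnover, and lowered MYC reporter activity and viability, consistent with disruption of TRIB3-mediated MYC stabilisation." I would add that other TRIB3 interactions were not tested. Co-immunoprecipitation of those partners and rescue with degradation-resistant MYC would be needed only to go further and claim that the peptide is selective or kills solely through MYC.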